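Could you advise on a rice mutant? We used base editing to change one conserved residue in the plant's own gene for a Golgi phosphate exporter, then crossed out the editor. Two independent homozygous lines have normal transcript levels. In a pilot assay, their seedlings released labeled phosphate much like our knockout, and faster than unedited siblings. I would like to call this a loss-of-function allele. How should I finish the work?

Your interpretation is sound. High efflux becomes ambiguous when a transporter is heavily overexpressed, because active protein can spill over to the plasma membrane and probably release solute there. Your plants express only the resident gene, at its usual level, so the standard comparison is enough.

1. Grow replicate batches of both edited lines, their unedited siblings and the knockout together.
2. Supply tracer for roughly two hours, wash in cold solution, and take timed samples from fresh medium containing unlabeled phosphate.
3. Calculate efflux as M / (M + T), where M is the counts in the medium and T is the counts left in the tissue.
4. Check sulfate or nitrate release to see whether the defect is specific to phosphate.

If both lines again match the knockout while the other solute is unaffected, report loss of function. An intermediate value would suggest partial loss. Keep the claim at the level of the allele, since the substitution could impair folding, stability or targeting as well as transport itself.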